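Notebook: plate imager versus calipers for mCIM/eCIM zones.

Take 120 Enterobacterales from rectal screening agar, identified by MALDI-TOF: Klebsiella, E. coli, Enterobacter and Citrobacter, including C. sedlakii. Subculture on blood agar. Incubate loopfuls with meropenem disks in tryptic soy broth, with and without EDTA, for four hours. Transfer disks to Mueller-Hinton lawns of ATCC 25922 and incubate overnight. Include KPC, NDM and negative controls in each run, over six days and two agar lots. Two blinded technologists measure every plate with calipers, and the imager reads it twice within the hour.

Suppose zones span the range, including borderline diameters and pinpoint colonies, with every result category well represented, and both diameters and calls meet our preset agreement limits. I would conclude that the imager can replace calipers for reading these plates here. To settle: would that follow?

The claim concerns two ways of reading the same plate, so an objection matters only if it could create false agreement or leave routine plates untested.

Several biological complications could affect what the assay means. Citrobacter sedlakii carries a chromosomal beta-lactamase, and Enterobacter with abundant AmpC can occasionally give a misleading mCIM result. An isolate producing both a serine carbapenemase and a metalloenzyme can also appear negative by eCIM. These effects change the zone presented to both readers equally, however. The organism forming the lawn is always E. coli ATCC 25922, so differences in colony appearance among the test species should have little bearing on edge detection. Molecular confirmation would address the accuracy of the assay, which is not being claimed.

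Pinpoint colonies are a more direct threat, since they can change the interpretation of a zone whose diameter has been measured correctly. An imager that overlooked them could agree on millimetres and still give the wrong call. Such plates are included, though, and calls must agree as well as diameters. The same reasoning covers borderline zones and the five millimetre increase used for eCIM, where errors from two measurements combine. Good representation of every category prevents easy negatives from inflating agreement.

Zones are unlikely to change appreciably within an hour after overnight incubation, so the repeat images fairly test repeatability. Two blinded technologists show how much the manual reference itself varies. Six days and two agar lots provide reasonable variation in lawn density and appearance, while the KPC, NDM and negative controls show that each run worked. Other laboratories and instruments remain untested, but the conclusion is explicitly local.

The conclusion would follow, and the comparison should go ahead as planned. If the preset limits are met on this range of plates, the risk of an important undetected reading difference is low, and there is good reason to be confident that the imager can replace calipers for these plates in this laboratory.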